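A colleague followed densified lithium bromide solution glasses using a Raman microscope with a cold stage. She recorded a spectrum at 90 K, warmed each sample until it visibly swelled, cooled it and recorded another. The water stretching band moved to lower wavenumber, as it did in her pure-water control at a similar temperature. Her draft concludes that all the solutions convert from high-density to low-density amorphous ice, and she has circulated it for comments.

The spectra establish a structural change, but they leave its mechanism open. A salt-dominated glass can become mobile near water's transition temperature, swell and end with a more open hydrogen-bond network through relaxation alone. Before-and-after spectra cannot separate that from polyamorphism. The claim needs evidence that the dense and expanded states have different glass transitions, which I would seek as follows.

First, extend the series so that it runs from pure water to a concentrated reference. Pressure-anneal each glass, for example by warming to 175 K at 1.9 GPa, lowering the pressure to 0.15 GPa at 140 K, and quenching.

Second, heat each in a calorimeter until the first exotherm has just finished, without allowing crystallization. Anneal for 30 minutes near 128 K to reveal any faint low-density transition, then cool and reheat.

Third, and most important, enlarge both traces and find the concentration at which the dense glass loses its separate, lower glass transition. Samples that keep it remain candidates for polyamorphism, even with a large step near 140 K on reheating. Samples showing the concentrated reference's one large transition on both heatings are better described as relaxing.

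Fourth, measure the onset Tg at heating rates q from 10 to 50 K/min. Plot ln q against 1/Tg, whose slope is −E/R, where R is the gas constant. Expect activation energies E of roughly 20–40 kJ/mol for water-like glasses and 60–90 kJ/mol for solute-dominated ones.

Fifth, follow the change by diffraction in steps of about 2 K. An abrupt shift with two halos present supports her claim, whereas a steady slide across about 10 K favors relaxation. Salt broadens halos enough to blur this difference, so the verdict must match the calorimetry.

Evidence from different laboratories is not uniform, and she should verify these LiCl-based benchmarks with her bromide references. Wherever relaxation is indicated, the draft should drop "low-density amorphous ice" and describe a continuous return toward the ambient-pressure structure.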